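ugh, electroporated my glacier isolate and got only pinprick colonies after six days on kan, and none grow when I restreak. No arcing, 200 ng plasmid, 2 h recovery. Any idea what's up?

Those pinpricks are most likely untransformed background hanging on under marginal selection, so you probably have no real transformants yet. Plate cells pulsed without DNA next time: the same pinpricks would confirm it. Use fresh plates at about twice the lowest kan concentration that stops growth, and keep the original plates in case slow colonies appear.

I'd work through the causes in this order:

1. Recovery may be too short, since 2 h can be less than one doubling in the cold. Give them overnight in antibiotic-free medium at their preferred temperature, and allow plates two to three weeks.
2. The plasmid may not replicate, or its marker may be poorly expressed. Try another replicon, such as RSF1010 for a Gram-negative, or a vector proven in your genus.
3. Restriction may be destroying the DNA. Try 0.5 to 1 µg of desalted plasmid from a dam/dcm-negative E. coli strain.
4. The pulse may be too harsh or too weak. Compare 12, 15 and 18 kV/cm, plating dilutions without kan before and after to check survival.

Also restreak a few pinpricks on plain medium in the cold, to check that they're alive and that the restreak conditions suit them. If electroporation still gives nothing, switch to conjugation with an oriT vector, which often gets around both poor uptake and restriction.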